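Antigen-coated beads kept for weeks in a refrigerator can give stronger antibody signals for some antigens and weaker ones for others, probably because the attached proteins are unstable. No single correction repairs this, so the beads are frozen straight after coating. In general, material that changes unevenly while it waits must be stabilised beforehand.

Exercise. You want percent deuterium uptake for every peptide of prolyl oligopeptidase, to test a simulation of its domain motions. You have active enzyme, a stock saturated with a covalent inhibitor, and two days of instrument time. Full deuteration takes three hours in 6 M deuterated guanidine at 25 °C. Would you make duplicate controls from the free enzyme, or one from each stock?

Solution. The control is a standard that waits before being read, and anything still reactive in it can go on changing it. The guanidine incubation corresponds to refrigeration, and individual peptides to individual antigens. Here the change is self-cleavage, probably because surviving active molecules attack unfolded ones. Peptides containing proline or alanine drop out. Duplicates would share the same gaps, leaving parts of the simulation without corrected values to test against. Freezing won't serve here, since exchange must continue.

Choose one control from each stock. Neither guanidine nor a preference for short substrates reliably protects this protease from itself, although the size of the loss is unknown. Confirm by activity assay that the bound stock is inhibited before denaturing it. A 13-fold inhibitor excess for 30 minutes at 25 °C is a starting point. Deuterate both stocks identically, and take vulnerable peptides from the inhibited tube. Because the covalent adduct can remove the catalytic peptide from its usual mass, take that value from the free enzyme, if the peptide survives.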